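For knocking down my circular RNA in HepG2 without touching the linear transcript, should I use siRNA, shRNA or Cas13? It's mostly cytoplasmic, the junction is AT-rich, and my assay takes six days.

I'd use siRNA. It works well on cytoplasmic circles, tolerates AT-rich sequence and can cover six days with a second dose. Both shRNAs and Cas13 guides are usually expressed from U6, where four or more consecutive Ts can terminate transcription.

Order three siRNAs staggered across the back-splice junction, keeping roughly 8 to 11 bases on either side so that neither half pairs extensively with the linear transcript. Include a non-targeting siRNA and a control with one half of the junction sequence scrambled. Reverse transfect at 10 nM with RNAiMAX, trying 5 to 20 nM in the pilot, and repeat on day three. HepG2 cells clump, so dissociate them thoroughly first.

Measure knockdown on days two and six, using divergent primers for the circle and primers in exons outside it for the linear RNA. Reverse transcribe with random hexamers, since oligo(dT) largely misses circles. Look for at least 70% knockdown with unchanged host mRNA and protein, and the same phenotype from two siRNAs. These inevitably overlap, so rescue with a resistant circle adds useful confidence.

If you can't retransfect mid-assay and knockdown fades, use lentiviral shRNA, provided there is no T run. If every siRNA is weak or hits the linear transcript, try RfxCas13d with junction-spanning guides, checking for collateral RNA loss and toxicity. U6 guides stay mostly nuclear, so try a U1 guide cassette alongside, paired with enzyme lacking localisation tags. Its guides are exported and should tolerate T runs, though the benefit for circles is uncertain.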